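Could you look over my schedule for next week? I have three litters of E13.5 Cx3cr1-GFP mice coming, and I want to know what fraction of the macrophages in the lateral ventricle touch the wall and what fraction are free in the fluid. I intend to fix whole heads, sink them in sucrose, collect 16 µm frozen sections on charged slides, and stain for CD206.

That schedule would give you too many free cells and too few attached ones. Macrophages come off the lining during cryosection processing and collect on the slide, mimicking cells suspended in fluid. Uncovered floating slices lose them too, so here is my plan.

Fix the brains, set them unopened in agarose, and vibratome them at roughly 500 µm. Then comes the essential move: drip fresh agarose over every slice straight away, handling it as little as possible. Let it solidify under a coverslip, lift the glass, and stain for CD206 and ZO-1 through the gel.

Spend the first litter on conditions. Try 4% paraformaldehyde, 2–3% low-melting agarose at about 37°C, and one to three days in antibody. The approach has had little testing, so also image GFP before and after staining to see whether cells move.

For the other litters, score evenly labeled confocal planes clear of both cut faces. Divide attached cells by all luminal cells for each embryo, and report attached cells per surface area too. Expect most to be attached.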